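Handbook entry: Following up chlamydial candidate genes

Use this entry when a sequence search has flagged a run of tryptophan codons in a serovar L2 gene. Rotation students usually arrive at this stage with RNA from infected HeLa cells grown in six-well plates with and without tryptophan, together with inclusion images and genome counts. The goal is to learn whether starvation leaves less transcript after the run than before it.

1. Prepare fresh wells with 120 µM indolmycin in tryptophan-free medium, treating between 8 and 28 hours after infection. The drug blocks tRNA charging. Omitting tryptophan alone can yield persistent bacteria and roughly hundredfold trpRBA induction without downstream transcript loss (polarity).
2. Run replete and tryptophan-free vehicle wells in parallel to isolate the drug's contribution. Support for that difference is limited to ytgCR, so assay it too.
3. Confirm with titrated interferon-gamma, because it depletes tryptophan by a separate route.
4. Accept a negative only from batches in which ytgD:ytgA falls relative to controls. Images, genome counts and trpRBA cannot substitute, because all can change without polarity. Always retain indolmycin, since polarity across an operon does not ensure it within a gene.
5. Flank the codon run with amplicons and compare 2^(Ct5′ − Ct3′) between conditions. The formula assumes doubling, so require 95–105% efficiency.
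6. Test specificity with matching amplicon spacing in groEL_1 and ompA. Choose the shortest exposure that moves the positive control, because prolonged treatment may affect ompA too.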